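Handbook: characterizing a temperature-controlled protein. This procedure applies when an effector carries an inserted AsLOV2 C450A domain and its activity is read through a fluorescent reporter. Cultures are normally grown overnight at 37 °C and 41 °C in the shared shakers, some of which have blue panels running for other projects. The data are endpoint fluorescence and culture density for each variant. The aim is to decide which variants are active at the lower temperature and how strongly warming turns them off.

A low endpoint can come from either heat or prolonged blue light, even with C450A. The mutation prevents the flavin adduct, but photoreduction probably still produces a lit-like state. Simply comparing two temperatures in lit shakers can therefore make a good switch look dead.

1. Keep both temperature groups dark for the entire incubation, because this preserves the active reference. Brief room light at readout should matter little.
2. Review earlier runs using dose = irradiance × time. Around 350 kJ/m², or 6 W/m² for 16 hours, can turn hybrids off. Repeat dimmer runs too, since the threshold is unknown.
3. Add a deliberately illuminated 37 °C group, because the light evidence covers few constructs. Check its liquid temperature to exclude lamp heating.
4. Carry insert-free and effector-free strains to measure nonspecific effects and background, respectively.
5. Normalize fluorescence to density and divide the dark 37 °C value by each treated value. Judging from the heat response, allow for light costing a dark-active hybrid about nine-tenths of its output or more.
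6. Test several exposure lengths before relaxing the darkness rule, so that your real schedule is covered.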